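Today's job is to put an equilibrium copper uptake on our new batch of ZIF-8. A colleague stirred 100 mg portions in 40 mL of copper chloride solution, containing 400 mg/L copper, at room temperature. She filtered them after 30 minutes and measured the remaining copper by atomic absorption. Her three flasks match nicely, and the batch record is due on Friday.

Ordinarily I would call her value conservative, but that assumes uptake only climbs. ZIF-8 can grab copper and then return some, probably as its framework collapses, even with sorbent to spare. All three flasks could therefore settle a fifth to a quarter lower in uptake. Reports are mixed, so I'll check this batch by filtering samples frequently from 5 to 120 minutes, and again at 6 and 24 hours. Once several late readings agree, I'll multiply their concentration drop by volume over initial mass. Any peak gets recorded separately as transient.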